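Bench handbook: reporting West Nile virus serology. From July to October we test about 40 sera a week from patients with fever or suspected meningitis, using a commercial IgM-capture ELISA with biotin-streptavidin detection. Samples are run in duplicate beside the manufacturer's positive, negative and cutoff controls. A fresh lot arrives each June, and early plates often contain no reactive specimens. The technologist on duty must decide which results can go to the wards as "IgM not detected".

1. Establish what the kit controls are, if necessary by running them with and without antigen and detection antibody. Biotinylated IgM gives colour either way, so it can pass on a plate that misses every patient.
2. Try June's lot on 8 to 10 characterised sera, including negative, weak and strong ones, ideally beside a working lot. This catches gross failure before patients are affected.
3. On every plate, run a negative serum and an independently confirmed, weak West Nile IgM serum. **Release negatives only if the weak serum reads positive.** It needs every reagent that a patient's sample needs. Agreement between duplicates cannot show that those reagents work.
4. Log its absorbance and cutoff ratio against the mean ± 3 SD of good runs, so that drift becomes visible.
5. If it fails or was left off, repeat the plate or refer the specimens, because a quiet week and a failed assay look identical.
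6. Trace failures by exchanging single reagents between lots, for troubleshooting only. Inform the manufacturer and validate replacements, since they may share the fault.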